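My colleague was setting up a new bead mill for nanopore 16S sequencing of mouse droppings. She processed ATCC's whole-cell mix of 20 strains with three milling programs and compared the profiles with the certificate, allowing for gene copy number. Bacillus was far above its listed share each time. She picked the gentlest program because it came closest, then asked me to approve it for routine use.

I would hold off approving it. This product can return roughly five times the stated Bacillus even under protocols that handle other material well. Adjusting lysis toward its certificate could leave tough fecal bacteria unbroken.

She should run all three programs in duplicate on both this mix and another manufacturer's whole-cell mock, then calculate observed-to-expected ratios by genus. If the new mock falls within about threefold while ATCC's stays badly skewed throughout, she should document the ATCC result and leave it out of the ranking. If both fail everywhere, she should inspect the shared steps.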